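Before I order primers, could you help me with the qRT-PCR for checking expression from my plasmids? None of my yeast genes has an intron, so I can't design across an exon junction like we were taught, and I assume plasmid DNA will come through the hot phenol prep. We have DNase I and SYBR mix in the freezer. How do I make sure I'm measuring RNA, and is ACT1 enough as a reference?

Treat the RNA with DNase I and run a no-RT control for every sample. Plasmid does survive hot phenol, but you don't need junction primers.

- Use acidic phenol, then digest up to 10 µg RNA with about 2 units of RNase-free DNase I in 100 µL of its buffer for 30 minutes at 37°C. Clean up by column or phenol extraction.
- Reverse transcribe 0.5 to 1 µg alongside an identical tube without enzyme, and dilute both tenfold.
- Run the no-RT control with your target primers, since ACT1 won't reveal plasmid. Aim for a gap of at least five cycles (about 3% DNA signal), preferably seven. If it's smaller, digest again.
- Design 80 to 150 bp amplicons with primer Tms near 60°C. Check for one melt peak, 90 to 110% efficiency and a clean water control.

ACT1 alone is enough to confirm strong overexpression in cultures grown alike. For twofold differences, stress or different carbon sources, use the geometric mean of two or three references, such as TAF10, ALG9 and UBC6.

Include an empty vector strain, because ORF primers also detect the chromosomal transcript. To see only the plasmid transcript, put one primer in a tag or the vector's transcribed UTR.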